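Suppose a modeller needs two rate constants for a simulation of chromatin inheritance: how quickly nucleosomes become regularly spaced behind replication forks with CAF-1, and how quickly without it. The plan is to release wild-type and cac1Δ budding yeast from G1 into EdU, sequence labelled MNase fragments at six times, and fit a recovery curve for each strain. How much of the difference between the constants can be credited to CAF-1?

Each point on a curve averages over all the DNA labelled so far. The age of that DNA is the sampling time minus the time it was copied, so a fitted constant depends on both replication and assembly. Crediting the difference to assembly requires a label that leaves replication alone.

Equal doses do not ensure this. Unlabelled cac1Δ replicates on roughly the wild-type schedule, but qualitative evidence indicates that EdU which suits wild type may activate the mutant's checkpoint and severely disrupt its S phase. The fit would absorb that stress and pass it to the simulation as slow assembly.

It follows that each strain needs its own unlabelled reference. Release both with and without the planned dose, measure DNA content by flow cytometry, and blot for phosphorylated Rad53 if you can. An equal mutant delay in both conditions calls for checking the strain or synchronization. If EdU perturbs either strain, lower the exposure and retest, or use heavy-to-light isotope labelling and CsCl separation for both. Give the modeller constants only from conditions in which both strains replicate undisturbed.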